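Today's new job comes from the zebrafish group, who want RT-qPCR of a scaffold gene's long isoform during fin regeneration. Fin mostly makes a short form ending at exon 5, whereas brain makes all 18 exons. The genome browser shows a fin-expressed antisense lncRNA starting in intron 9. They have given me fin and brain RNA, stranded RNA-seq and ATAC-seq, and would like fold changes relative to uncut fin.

That start site in intron 9 decides where my primers go. An antisense promoter can work in both directions, and in mouse cardiac Trdn the sense product splices an unannotated exon onto the host's remaining exons. If that happens here, any pair within exons 10–18 would count it as long isoform, and I might just be following the lncRNA promoter through regeneration.

Mouse heart proves nothing about fish, so I will look beside the ATAC peak for renewed sense coverage and reads joining a new exon to exon 10. Until I know, exons 10–18 count as shared.

I will put the forward primer in exon 9, ahead of the promoter, and the reverse in exon 10. That spliced product requires transcription through the promoter region, and neither the short form nor an internally started RNA can give it.

As a check, I will also run a distal pair and compute Q = E^(Cq of brain − Cq of fin) for both, where E is the per-cycle amplification factor. A large distal excess would send me to 5′ RACE. The fold changes I report will come from the bridging pair, normalised to reference genes.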